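Picture a table of aligned genomes, with blanks wherever a base couldn't be called. Deleting the positions with blanks looks like good housekeeping. But blanks fall most often where genomes differ, so you delete real variation and underestimate diversity.

Now picture an extract of infected leaves. You discard the medium-speed pellet and seek pathogen proteins among the small host vesicles. Most of your signal has just gone, probably because it travels in larger compartments. One step is software and the other a spin, yet each selectively rejects the thing being sought.

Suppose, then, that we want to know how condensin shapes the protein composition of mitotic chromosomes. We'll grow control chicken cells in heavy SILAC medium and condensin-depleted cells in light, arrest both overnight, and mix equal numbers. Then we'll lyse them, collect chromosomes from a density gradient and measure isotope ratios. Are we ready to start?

Ask what gets thrown away, and whether it resembles what we keep. The rest of that gradient is our deleted positions, our discarded pellet. And the losses fall hardest on the mutant, probably because chromosomes without condensin are fragile. No analogy gives you the size, but in these cells it's about half. You'd announce that condensin holds histones on DNA.

Could you just scale the histones back up? Don't count on it. You may also raise unchanged contaminants into apparent hits. And unlike the geneticist, you can't drop the filter, because you need pure chromosomes. So purify the two populations apart, about three preparations for each pool. Measure their DNA with PicoGreen before adding SDS, and mix equal amounts. See that the core histones come out near one, and then normalize to H4.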